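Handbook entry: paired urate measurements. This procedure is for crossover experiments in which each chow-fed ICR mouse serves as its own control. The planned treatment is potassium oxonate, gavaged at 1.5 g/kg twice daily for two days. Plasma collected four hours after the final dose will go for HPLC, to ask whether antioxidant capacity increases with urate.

1. Pilot oxonate against saline, since results differ between labs. Seven oral days raise serum urate in Kunming mice, with kidney injury, but this short ICR regimen gives no detectable four-hour rise.
2. For a rise, one option is adding 1.5 g/kg inosine per dose, freshly suspended in saline at 5 mL/kg. Expect about 120 µM, low-normal for humans.
3. Include saline and each compound alone to separate their effects.
4. Confirm baseline between periods, since elevation can linger for days.
5. Use the combination unless oxonate alone proves sufficient.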